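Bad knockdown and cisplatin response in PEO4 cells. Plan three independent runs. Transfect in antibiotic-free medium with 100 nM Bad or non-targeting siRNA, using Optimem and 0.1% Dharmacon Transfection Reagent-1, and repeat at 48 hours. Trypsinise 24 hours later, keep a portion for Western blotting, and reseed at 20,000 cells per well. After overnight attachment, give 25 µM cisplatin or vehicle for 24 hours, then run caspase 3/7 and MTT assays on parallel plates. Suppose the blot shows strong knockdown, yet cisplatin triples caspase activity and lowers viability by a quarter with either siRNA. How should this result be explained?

The blot samples the cells at reseeding, roughly 40 hours before the assays are read, so Bad could in principle return in the meantime. However, the endpoint falls less than three days after the second transfection, and siRNA silencing usually lasts several days. With two rounds and strong depletion at reseeding, enough recovery to erase a real effect is unlikely.

The result means that normal Bad levels are not needed for this cisplatin response in PEO4 cells. Tripled caspase 3/7 activity shows that apoptosis was induced, and the modest MTT loss fits a platinum-resistant line treated for 24 hours. Both readouts left room to detect protection, and neither showed any.

This is biologically reasonable. Bad is a sensitiser BH3-only protein that neutralises Bcl-2 and Bcl-xL, and it is often held inactive by phosphorylation and 14-3-3 binding. Other proteins, such as Noxa, Puma or Bim, can carry the damage signal to Bax and Bak without it. Record that Bad knockdown did not alter cisplatin-induced caspase activation or viability loss at 25 µM over 24 hours.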